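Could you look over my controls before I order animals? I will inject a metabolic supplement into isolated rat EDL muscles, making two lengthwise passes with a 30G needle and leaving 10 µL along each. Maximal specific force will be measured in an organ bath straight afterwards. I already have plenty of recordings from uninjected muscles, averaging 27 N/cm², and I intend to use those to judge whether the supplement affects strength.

Expect about 0.7 × 27, or 19 N/cm², even from vehicle. Those two passes alone remove roughly 30% of maximal force, far more than the needle's width suggests, while 20 µL of saline adds nothing detectable. Your comparison would blame that loss on the supplement.

Run untreated, needle-only, vehicle and supplement groups with matched timing, keeping every needle track alike. Test at 100–200 Hz, because twitches can look normal. Judge the supplement against vehicle. The 0.7 rests on limited evidence, so replace it with your own vehicle-to-untreated ratio.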